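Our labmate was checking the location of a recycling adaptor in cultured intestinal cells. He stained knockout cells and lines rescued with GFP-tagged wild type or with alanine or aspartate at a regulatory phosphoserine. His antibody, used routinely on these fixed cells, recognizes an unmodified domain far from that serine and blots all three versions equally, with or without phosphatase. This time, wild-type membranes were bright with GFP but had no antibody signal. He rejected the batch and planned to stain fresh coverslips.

His decision is correct. There is a circumstance in which an unstained, GFP-rich membrane is no reason to reject a batch, and it involves antibodies that need a phosphate to bind. The modified molecules may then be a brief population elsewhere, visible only after trapping, while a recognized aspartate mutant stains at the membrane because its epitope cannot be removed.

His antibody binds a separate domain regardless of phosphorylation. It and GFP therefore report the same population, and it is already known to work in these fixed cells. Wherever there is plenty of tagged adaptor, there should be staining. The repeat can follow the normal procedure.

1. He should use untreated wild type as the positive control and the knockout as the negative, with an extra coverslip lacking primary antibody. Both substitution lines should stain wherever their GFP is, since they retain the epitope.
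2. He should compare the failed batch with the established protocol, looking for a missed permeabilization, altered fixation, wrong dilution or mismatched secondary antibody.
3. He should stain fresh coverslips together using fresh antibody aliquots. A parallel coverslip with another reliable primary from the same host species will test the secondary and the shared processing steps.
4. He should confirm the laser and filter settings, then collect every sample at the same exposure.
5. He should measure membrane intensity and colocalization with GFP, and compare them with the knockout background and the range from earlier successful batches.
6. He should accept the repeat if wild-type staining follows GFP and the negatives stay at background. A blank wild type or a similarly stained knockout means another rejection.

If the parallel antibody works and his still fails, the primary stock is the first thing to replace. Adding a trafficking inhibitor would only relocate protein that he should already be able to see, so it has no place in this repeat.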